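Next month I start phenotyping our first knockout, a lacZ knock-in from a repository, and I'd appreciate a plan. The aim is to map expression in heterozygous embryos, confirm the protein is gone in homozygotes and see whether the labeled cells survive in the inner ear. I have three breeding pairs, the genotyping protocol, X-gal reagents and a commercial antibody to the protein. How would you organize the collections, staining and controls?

I'd expand the colony first, since three pairs won't supply a timed series. Cross het males to wild-type females for expression mapping, and save intercrosses for the knockout questions. Count noon on plug day as E0.5, genotype yolk sacs or tails, and aim for three embryos per genotype and stage from at least two litters.

Stain whole mounts at E9.5, E10.5 and E12.5, and cryosections at E15.5 and E18.5, when penetration is poor. Fix for 15 to 30 minutes in cold 0.2% glutaraldehyde, then stain in 1 mg/ml X-gal at 37°C for two hours to overnight. Keep the pH at 7.5 to 8 and include wild-type littermates to reveal endogenous activity.

For the antibody, fix separate embryos in 4% paraformaldehyde for one to two hours, choosing the stage of strongest expression. Put all three genotypes on each slide and include a no-primary control. Check the allele map, because an epitope upstream of the insertion could survive in a truncated product or a lacZ fusion. If confirmed homozygotes still stain, sequence the junction for retained coding sequence and try an antibody against a deleted region.

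For survival, compare het and homozygous ears at E13.5, E15.5 and E18.5, adding postnatal ages if the pups live. Homozygotes carry two lacZ copies, so count cells blind rather than judging blueness. Lost staining can also mean the promoter switched off, so add cleaved caspase-3 and an independent marker, such as myosin VIIa for hair cells.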